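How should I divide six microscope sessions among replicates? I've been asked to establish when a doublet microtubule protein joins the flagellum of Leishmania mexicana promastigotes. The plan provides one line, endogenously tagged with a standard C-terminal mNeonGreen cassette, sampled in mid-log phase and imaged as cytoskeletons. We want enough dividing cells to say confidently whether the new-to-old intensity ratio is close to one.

All my replicates would share one reporter design. Replication deals with scatter, but any change that the reporter makes to the process gets copied into every repeat.

This cassette swaps out the 3′ untranslated region (UTR), which trypanosomatids often use for regulation, and the tag might disrupt contacts that delay loading. I could spend six sessions tightening an estimate near one for a protein that naturally arrives late.

In Trypanosoma brucei, C-terminal tags disrupt the old-flagellum preference of two related proteins without dislodging them from the axoneme, for reasons still untested. One of them keeps its preference when tagged that way in L. mexicana, so here I have only a suspicion. Still, equal brightness needs confirming before I attribute it to the native protein.

I'll postpone the bookings until I also have an N-terminal mNeonGreen line that keeps the native 3′ UTR, then image three independent cultures of each. I'll plot ratios per unit length against new flagellum length without pooling the constructs. Agreement near one would support incorporation during assembly, while disagreement would call for antibody staining of wild-type cells.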